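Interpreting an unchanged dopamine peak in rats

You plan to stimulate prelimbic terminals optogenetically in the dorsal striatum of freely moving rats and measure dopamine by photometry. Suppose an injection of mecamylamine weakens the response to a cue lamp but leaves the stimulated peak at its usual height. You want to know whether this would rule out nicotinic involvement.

It would not. In awake mouse dorsomedial striatum, systemic mecamylamine reduces visual responses while sparing dopamine evoked from frontal terminals, yet local infusion removes about 60% of the latter. Injection probably misses a nicotinic component there, which makes this a risk to check in rats.

Use the mouse recipe as a starting point. Record a baseline, infuse mecamylamine at the recording site at 2 µg/µL and 0.06 µL/min, and retest after about 10 minutes of flow. Compare with matching saline infusions in the same rats before classifying the response.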